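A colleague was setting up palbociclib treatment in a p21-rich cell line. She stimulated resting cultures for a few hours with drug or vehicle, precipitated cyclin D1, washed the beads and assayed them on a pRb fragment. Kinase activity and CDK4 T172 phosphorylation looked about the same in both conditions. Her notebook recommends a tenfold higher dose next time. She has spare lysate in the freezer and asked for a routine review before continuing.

The higher dose is not yet justified, because a fully effective dose can give this result. She should first blot the spare lysate for phospho-T826 and total pRb. If their ratio has fallen well below the vehicle value, the drug worked.

Her assay measured kinase after washes that should remove palbociclib. It also combined p21-bound and p21-free complexes. Although the bound kind dominates in untreated cells, the drug seems to leave the active kinase unbound. Phosphorylation and activity can therefore drop in a p21 precipitate while holding steady in a cyclin precipitate, and neither predicts the other.

She should run p21, cyclin D1 and cyclin D3 precipitations side by side, recording recovered CDK4, cyclin and p21. For each, she needs activity per CDK4 and the phosphorylated share of CDK4, taken from the most acidic spot on two-dimensional gels. Cultures stimulated in roscovitine would show whether she can detect lost phosphorylation.

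Evidence for this behavior is qualitative and comes from one line. Finding active cyclin D1-CDK4 in treated lysate cleared of p21 would support it in hers.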